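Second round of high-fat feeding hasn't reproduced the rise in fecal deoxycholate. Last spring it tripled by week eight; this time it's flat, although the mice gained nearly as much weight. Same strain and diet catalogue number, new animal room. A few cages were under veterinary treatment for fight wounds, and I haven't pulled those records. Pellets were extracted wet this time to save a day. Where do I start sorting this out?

Start by pulling the veterinary records and replotting deoxycholate by cage. My leading suspect is a different gut community in the new room, since deoxycholate depends on a few bacterial species and mice can gain weight without them.

1. The room or supplier barrier may have changed the bacteria. Abundant cholate with little deoxycholate, even in untreated cages, supports this. Use the old room and source, or transfer bedding from mice that make deoxycholate.
2. Wound treatment may have included antibiotics, which can suppress deoxycholate for weeks. Count injected courses too, since some of the drug may reach the gut. If only treated cages are low, analyze them separately. A few cages shouldn't flatten everything unless they make up much of the high-fat group or the drug went into shared water.
3. Wet extraction changes both the weight basis and recovery, though it would have to affect the diet groups differently to erase a tripling. Split some pellets, freeze-dry half, and extract both with labeled deoxycholate, alongside a spring sample if you have one. If drying restores the rise, go back to it.

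In that same run, measure cholate and taurocholate. The ratio of deoxycholate to cholate is independent of pellet water, so a collapse since spring points to the bacteria. If all this looks normal, check the diet lot and storage, and whether your controls started higher this time.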